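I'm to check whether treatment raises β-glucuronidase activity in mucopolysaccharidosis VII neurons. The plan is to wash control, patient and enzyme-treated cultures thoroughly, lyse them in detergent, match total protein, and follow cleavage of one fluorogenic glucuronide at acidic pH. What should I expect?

One substrate will be reporting on a lysosomal function, which gives me pause. A lone reporter can mislead when cargoes take different journeys and only some are obstructed. Living neurons with this disease can degrade EGFR while retaining the raft receptor CAR until given enzyme, probably because the two enter differently. A claim about receptor degradation would need both.

But that problem requires a journey, and my samples are lysates. Substrate meets enzyme directly in solution, with no uptake, sorting or delivery in between, and its cleavage is the very activity I'm asked about.

I expect very little signal from untreated patient cells, and more from controls and from treated cells that have taken up enzyme. I'll run the single substrate as planned and report activity per milligram of protein.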